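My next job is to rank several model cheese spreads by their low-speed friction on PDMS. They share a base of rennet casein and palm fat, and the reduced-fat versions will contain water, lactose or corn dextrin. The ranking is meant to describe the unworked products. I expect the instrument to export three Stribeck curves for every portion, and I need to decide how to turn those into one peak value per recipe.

Those three curves come from rubbing the same portion again and again, so only the first starts with unworked spread. Afterwards the boundary peak is lower and narrower, with less change where dextrin is the sole replacer. Later or pooled curves can therefore blur the differences I am ranking.

I'll average first sweeps across fresh portions and read each peak there. To exclude running-in, I'll clean the used pins and reload, conditioning them and repeating if the tall peak stays away. Once it returns, I'll rank on first sweeps and tabulate the later ones separately.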